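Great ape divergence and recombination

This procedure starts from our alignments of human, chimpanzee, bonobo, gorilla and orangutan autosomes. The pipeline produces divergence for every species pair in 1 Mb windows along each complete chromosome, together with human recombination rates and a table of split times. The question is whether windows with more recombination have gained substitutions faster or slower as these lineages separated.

1. Compute each pair's divergence–recombination covariance both chromosome-wide and in the middle half. Fast-diverging, highly recombining ends can make a negative interior relationship appear positive.
2. Vary the cutoff around where divergence turns upward, to confirm that the sign holds.
3. Plot both covariances against split time, because substitution effects accumulate. A negative, declining interior covariance indicates slower substitution with higher recombination, which suggests purifying selection without proving it.
4. Report both results and check every chromosome yourself, since support for the reversal varies between labs.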